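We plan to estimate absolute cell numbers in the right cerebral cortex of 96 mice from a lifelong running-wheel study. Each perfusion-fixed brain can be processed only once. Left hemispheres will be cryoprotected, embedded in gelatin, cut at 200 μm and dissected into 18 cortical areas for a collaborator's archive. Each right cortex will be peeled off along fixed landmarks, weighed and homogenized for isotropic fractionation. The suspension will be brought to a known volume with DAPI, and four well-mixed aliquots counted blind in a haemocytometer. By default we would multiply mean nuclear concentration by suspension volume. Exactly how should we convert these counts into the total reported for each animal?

I am after the number of cells in one right cortex. Isotropic fractionation turns that tissue into a uniform suspension of nuclei, so concentration times volume estimates the total, provided the whole structure goes in and the nuclei survive.

Does anything in the processing call for a correction? Gelatin embedding, sectioning and dissection into 18 areas could lose material, but they apply only to the left hemisphere. The right cortex is homogenized whole, so I have no sampling fraction or section loss to account for. Running could alter cortical mass, and fixation can shrink tissue, but neither enters a total derived from the entire suspension. Weight is needed only if I also want cells per milligram.

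Nuclei could settle or be counted with bias, but four well-mixed aliquots counted blind address both. Fixed nuclei tolerate the homogenization on which this method relies, and nothing here suggests unusual loss, so a recovery factor would be an invented number. Fixed landmarks keep the boundaries consistent between animals. Cortical cells nearly all have one nucleus, and DAPI labels neurons, glia and vascular cells alike, which suits a total cell count. Doubling would assume symmetry and answer a different question.

That leaves the arithmetic. For each aliquot I divide the nuclei counted by the chamber volume examined. In a standard chamber 0.1 mm deep, each 1 mm² square holds 0.0001 mL, so the mean count per such square times 10,000 gives nuclei per mL. The four aliquots are technical replicates and yield one value per mouse.

I see no risk here that justifies changing the default. I would average the four concentrations, multiply by the final suspension volume in mL, including the DAPI solution and before aliquots were removed, and report that as the estimated total cells in the right cerebral cortex.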